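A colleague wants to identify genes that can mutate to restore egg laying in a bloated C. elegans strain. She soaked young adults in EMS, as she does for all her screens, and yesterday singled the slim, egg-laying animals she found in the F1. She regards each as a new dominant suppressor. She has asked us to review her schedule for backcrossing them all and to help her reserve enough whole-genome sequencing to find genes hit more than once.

The sequencing reservation should wait, because many of these animals, possibly most, will not found a suppressed line. A guanine ethylated by EMS can be copied correctly several times before it mispairs. When adults are exposed, the mutation may therefore arise in just part of an F1 embryo. The resulting worm can lay eggs normally while having no mutation in its germline. Exposing young larvae lets those divisions happen in the parent.

She should score the progeny of her current picks, keep any that transmit, and start another round as follows.

1. Bleach the strain, hatch the eggs overnight without food, and feed the arrested larvae together.
2. Give EMS at L2. This is the change that matters. At 20°C, normally growing worms reach this stage about 16–24 hours after feeding, when they are a third of adult length and lack the pale vulval crescent of L4. If her strain lags, she should time the first molt on a pilot plate by its pause in pumping and movement.
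3. Spread the parents over many plates and search throughout the brood. Single several candidates from each positive plate to allow for sterility, but count one line per plate as independent. Otherwise, siblings could pass for repeated hits in a gene.
4. Examine every F2 brood. About three-quarters will be suppressed if the candidate was heterozygous, and all if it was homozygous. A brood with none suggests a mosaic.
5. Divide transmitting candidates by fertile candidates, and treat earlier if that fraction is low. Judge each round by independent heritable lines per treated parent.

Anything from L1 to L3 is acceptable, since the evidence favoring L2 within that range is slight. Mosaicism is also an inference from failed inheritance. Her own F2 plates will settle which lines deserve backcrossing and how many genomes to sequence.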